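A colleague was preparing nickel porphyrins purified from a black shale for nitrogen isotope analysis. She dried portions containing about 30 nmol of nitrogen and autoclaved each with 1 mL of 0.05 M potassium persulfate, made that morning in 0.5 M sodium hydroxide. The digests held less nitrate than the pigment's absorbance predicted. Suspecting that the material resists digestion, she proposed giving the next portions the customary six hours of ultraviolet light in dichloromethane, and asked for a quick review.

Her proposal is sound. Poor recovery can be wrongly blamed on a resistant pigment when the persulfate contains too little base, since a strongly alkaline reagent converts dried vanadyl octaethylporphine almost completely without irradiation. Her reagent, however, was fresh and already contained 0.5 M hydroxide, about five times what its persulfate consumes. A shortage of base is therefore not the explanation, and natural nickel porphyrins may well need the extra treatment. She should irradiate as planned, carry a solvent blank alongside, and measure recovery again.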